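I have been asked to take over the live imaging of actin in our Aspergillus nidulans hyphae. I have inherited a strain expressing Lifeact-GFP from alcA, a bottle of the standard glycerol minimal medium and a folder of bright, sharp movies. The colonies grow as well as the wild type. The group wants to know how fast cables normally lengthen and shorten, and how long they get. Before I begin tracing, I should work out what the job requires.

These movies arise because Lifeact binds the filaments I want to measure, and the carbon source sets how much of it is present. Glycerol only derepresses alcA, yet that supplies enough Lifeact to stabilize cables, slowing elongation about sixfold and roughly tripling length. Colonies still look normal, so their size cannot reassure me.

I therefore need new movies. I will grow hyphae overnight at 28°C in minimal medium with 2% threonine plus 0.01% glucose and image them in it. Inducer with a trace of repressor gives less expression than glycerol while keeping cables visible. I must pipette carefully, since 0.1% glucose nearly abolishes the signal and omitting it produces swollen tips.

Holding inoculum, volume and growth time fixed, I will try a few nearby glucose levels and keep the dimmest trackable one. Then I will record every 100–200 ms for 30–60 s and divide length change by time, separately for growth and shrinkage. I expect roughly 0.4–0.6 µm/s.

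The recipe has limited support, so I will check for leftover slowing against a separate GFP-tropomyosin strain on glycerol.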